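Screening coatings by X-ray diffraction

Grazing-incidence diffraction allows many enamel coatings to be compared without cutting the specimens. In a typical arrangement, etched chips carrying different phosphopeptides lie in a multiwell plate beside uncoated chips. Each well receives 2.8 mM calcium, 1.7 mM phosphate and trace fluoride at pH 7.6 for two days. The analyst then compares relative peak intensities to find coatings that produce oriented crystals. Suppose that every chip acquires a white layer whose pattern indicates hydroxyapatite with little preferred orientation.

A report of "no active coatings" could discard useful templates. Such strongly supersaturated solutions can cover any chip with disordered mineral, probably because spontaneous precipitation outruns growth directed by the surface. Hydroxyapatite peaks alone establish no repair.

The essential correction is to rescreen for about six days in a slowly depositing medium, starting with artificial saliva of documented composition.

1. Incubate chip-free wells at 37 °C for one day. If sediment forms or extinction at 405 nm increases, decrease calcium, phosphate or pH and recheck.
2. Select conditions that leave uncoated and unmodified-peptide chips almost free of deposit, retaining some buffer wells for comparison.
3. Exchange the medium daily, and withdraw chips near days three and six.
4. Section promising chips to confirm aligned crystals continuous with the substrate. Prolong the incubation if ordered layers are thin.
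5. Determine hardness recovery by nanoindentation as (treated − etched)/(sound − etched).

These conditions have limited support, and inhibitors in saliva may contribute to the benefit. Each new coating family therefore needs its own pilot.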